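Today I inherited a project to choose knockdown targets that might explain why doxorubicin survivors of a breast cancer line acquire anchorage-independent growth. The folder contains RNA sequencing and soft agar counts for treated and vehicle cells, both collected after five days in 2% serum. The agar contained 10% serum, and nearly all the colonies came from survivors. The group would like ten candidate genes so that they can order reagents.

Before explaining an acquired ability, I need to establish that it was acquired. Those vehicle cells might grow perfectly well in agar had they come from full serum. Days in low serum can suppress colonies almost completely, without rescue by serum in the gel. That is known only qualitatively from one line, so I will test ours before ordering.

I will seed vehicle and doxorubicin arms in both 2% and 10% serum on the original schedule, harvest identically into 10%, and plate equal viable numbers in triplicate without excluding large cells. I will save RNA from each arm. At two weeks, I will calculate colonies per viable cell plated and take drug minus vehicle at each serum level.

If survivors lead at both levels, I will prioritise genes that respond to the drug in both. If they exceed only a suppressed 2% control, my shortlist may concern preserving or restoring growth after serum restriction, and the group needs to know that. If untreated cells behave alike after either preculture, I can rank genes from the existing pair.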